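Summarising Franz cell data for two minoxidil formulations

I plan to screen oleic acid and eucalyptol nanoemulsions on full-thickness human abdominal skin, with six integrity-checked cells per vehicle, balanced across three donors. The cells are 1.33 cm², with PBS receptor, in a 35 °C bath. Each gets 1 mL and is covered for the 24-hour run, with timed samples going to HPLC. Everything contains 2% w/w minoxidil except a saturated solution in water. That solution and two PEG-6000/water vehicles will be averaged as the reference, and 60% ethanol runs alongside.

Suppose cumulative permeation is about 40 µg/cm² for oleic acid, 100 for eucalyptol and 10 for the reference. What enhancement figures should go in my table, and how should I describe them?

Dividing by the reference gives 40/10 and 100/10. Could 24 hours under PEG-6000 shift that baseline? The polymer is too large to enter intact stratum corneum appreciably and does not extract or fluidise its lipids as small enhancers do, while hydration under cover affects all the water-containing vehicles. Any barrier effect should be minor beside these differences, and listing the three reference means will show how well they agree. Calculate ratios within each donor to report their spread, and give 60% ethanol its own row.

Enter about 4 for oleic acid and 10 for eucalyptol, described as "fold enhancement in 24-hour cumulative minoxidil permeation by the nanoemulsion, relative to the mean of three aqueous reference vehicles."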